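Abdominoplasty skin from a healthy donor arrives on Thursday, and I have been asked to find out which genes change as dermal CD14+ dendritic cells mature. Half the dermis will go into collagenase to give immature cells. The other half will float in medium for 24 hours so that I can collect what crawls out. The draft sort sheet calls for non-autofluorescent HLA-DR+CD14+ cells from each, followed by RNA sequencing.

Would those tubes hold the same cell type? The digest's CD14+ gate includes CD1c− macrophage-like cells, which stay in the tissue, while the emigrants are essentially the CD1c+ dendritic subset. I would read the missing macrophages as genes switching off during maturation. So I will add CD1c and sort CD14+CD1c+ cells from both halves, using a fluorescence-minus-one control for each and keeping dim positives. Labs disagree about this split, so I will also digest the floated dermis and check that CD1c− cells remain there and are rare in the medium.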